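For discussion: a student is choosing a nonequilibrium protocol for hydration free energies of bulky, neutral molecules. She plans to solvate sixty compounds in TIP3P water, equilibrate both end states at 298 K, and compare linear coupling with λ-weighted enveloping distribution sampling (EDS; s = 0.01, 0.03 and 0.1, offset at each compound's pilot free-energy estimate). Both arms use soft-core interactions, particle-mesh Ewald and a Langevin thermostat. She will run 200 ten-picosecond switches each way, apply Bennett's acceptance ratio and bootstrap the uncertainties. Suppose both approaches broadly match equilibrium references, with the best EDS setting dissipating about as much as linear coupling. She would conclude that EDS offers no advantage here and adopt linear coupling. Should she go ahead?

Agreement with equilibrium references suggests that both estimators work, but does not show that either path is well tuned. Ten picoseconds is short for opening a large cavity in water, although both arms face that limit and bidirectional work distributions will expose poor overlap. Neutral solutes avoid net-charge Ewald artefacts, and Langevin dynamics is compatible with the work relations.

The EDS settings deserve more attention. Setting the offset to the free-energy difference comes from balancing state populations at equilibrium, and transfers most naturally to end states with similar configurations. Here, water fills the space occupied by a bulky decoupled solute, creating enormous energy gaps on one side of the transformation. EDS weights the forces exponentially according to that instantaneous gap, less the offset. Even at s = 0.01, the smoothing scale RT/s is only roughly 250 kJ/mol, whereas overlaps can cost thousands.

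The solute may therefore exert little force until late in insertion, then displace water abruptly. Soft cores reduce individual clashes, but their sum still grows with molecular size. What would make the solute push harder when water lingers? Shrinking s only approaches linear coupling. The coupled state's relative weight contains exp[−s(ΔU−E)/RT], with ΔU the gap and E the offset, so a large gap strengthens the coupling only if s is negative. The weighting then becomes a feedback that draws ΔU towards E. A fixed offset would hold the system near one gap, whereas a moving one would lead it steadily from overlapping water to an open cavity. This should reduce dissipation, by an amount that needs measuring, and none of her settings tests it.

She should withhold her conclusion and rerun the EDS arm, keeping soft cores, with two changes. The value of s should be negative, with RT/|s| a fraction of the end-state range of ΔU, perhaps a tenth initially. The offset should move linearly between the end-state mean gaps, with that motion included in the work and the final offset added back to the Bennett estimate.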